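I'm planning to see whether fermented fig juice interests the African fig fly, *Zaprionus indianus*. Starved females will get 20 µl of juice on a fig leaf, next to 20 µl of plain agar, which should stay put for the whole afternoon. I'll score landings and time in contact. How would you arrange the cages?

Add water as a second control, topping it up as it evaporates. Set up around eight cages each of juice with agar, juice with water, and agar with water.

Agar alone could undersell your juice. Hungry *Drosophila suzukii* females in laboratory cages spend over ten times longer on it than on water, and foods don't always clearly surpass it. That may or may not carry over to fig flies, which your third pairing will check. If the controls look alike, settle on water. If they disagree about the juice, report both.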